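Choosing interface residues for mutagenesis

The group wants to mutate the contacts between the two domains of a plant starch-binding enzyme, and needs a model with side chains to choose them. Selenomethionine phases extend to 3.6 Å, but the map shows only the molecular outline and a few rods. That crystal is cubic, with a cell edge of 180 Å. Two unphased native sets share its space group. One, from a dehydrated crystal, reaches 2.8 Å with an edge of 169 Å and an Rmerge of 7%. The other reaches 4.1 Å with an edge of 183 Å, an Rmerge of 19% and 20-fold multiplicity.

Average with the 4.1 Å crystal first, and save the 2.8 Å data for molecular replacement. The dehydrated cell has lost about 17% of its volume, so the domains may have moved. One rigid operator cannot superimpose differently bent molecules, and averaging them would blur the interface you need.

1. Rank partners by cell difference from the phased crystal. Here the differences are 1.7% and 6%. A small change can supply phase information with less risk of movement, whereas an identical cell adds little.

2. Judge the close set by outer-shell I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge rises with multiplicity. Its Rpim is a usable 4.4%.

3. Density-modify the experimental map, place tentative helices and build a mask around them to define the region to average.

4. Index the sets consistently and run cross-crystal averaging in DMMULTI, supplying only amplitudes and sigmas for the partner. Keep the molecule's orientation and position relative to the symmetry axes, then refine this near-identity operator. Refinement needs a nearly correct start.

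5. Look for better connectivity and new secondary structure, assign the domains and dock homologues roughly. Do not choose mutations yet, since side chains are unlikely and one domain may remain poor.

6. Cut out each domain's averaged density and search with it separately against the 2.8 Å data. This allows for domain movement and avoids the errors of crude coordinates. A poor search suggests an internal hinge.

7. Check the geometry, because a top hit with a Z-score near 6 can be right if it adjoins the confidently placed domain. Calculate combined phases, and build fully only if both domains are interpretable. Confirm with Rfree before choosing residues, remembering that dehydration may have altered some contacts.

The evidence for this order is thin and the percentages are not thresholds. If in doubt, average with each partner separately and compare connectivity.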